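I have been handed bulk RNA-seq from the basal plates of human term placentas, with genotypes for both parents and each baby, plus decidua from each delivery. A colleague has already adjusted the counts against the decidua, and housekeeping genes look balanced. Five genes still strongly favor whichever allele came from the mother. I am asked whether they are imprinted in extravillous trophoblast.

These samples come from where trophoblast invades the uterus, so they include the maternal cells pressed against it. Those cells are sparse in bulk decidua, which means the adjustment can balance housekeeping genes while barely touching interface transcripts. I therefore cannot take comfort from strong, consistent bias or from low decidual and blood enrichment. I will map the five transcripts in sections, then count their alleles in single trophoblast cells with confirmed fetal genotypes. Merely detecting expression there won't suffice. Until then, I can neither claim nor reject imprinting.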